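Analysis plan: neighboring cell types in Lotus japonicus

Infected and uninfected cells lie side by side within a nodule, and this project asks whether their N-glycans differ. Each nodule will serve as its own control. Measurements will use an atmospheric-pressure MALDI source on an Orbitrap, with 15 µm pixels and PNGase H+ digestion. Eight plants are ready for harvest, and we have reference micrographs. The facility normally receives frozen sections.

We will supply paraffin sections of formalin-fixed nodules. Fresh-frozen plant sections can fail to release detectable N-glycans, and changing the source or analyzer cannot recover molecules that were never released. Small pixels leave even less material to spare.

Tissue will be fixed for 24 hours in 10% formalin, embedded and cut at 7 µm. Once dewaxed and rehydrated, it will be steamed in citraconic buffer near pH 3 for half an hour. The facility will be instructed to desiccate it without exchanging the buffer for water, preserving the acidity PNGase H+ requires. Enzyme spraying, two hours of humid incubation at 37°C and CHCA application will follow.

Experience across laboratories is inconsistent, and the evidence is too narrow to guarantee success on this instrument. We will first examine a spare section for xylosylated and core-fucosylated sodium adducts within 3 ppm. Cracks must be free of signal, since spreading would blur adjacent cells.

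After removing sialylated, hexose-only and off-tissue matches, we will calculate cell-type differences within each nodule and average them by plant.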